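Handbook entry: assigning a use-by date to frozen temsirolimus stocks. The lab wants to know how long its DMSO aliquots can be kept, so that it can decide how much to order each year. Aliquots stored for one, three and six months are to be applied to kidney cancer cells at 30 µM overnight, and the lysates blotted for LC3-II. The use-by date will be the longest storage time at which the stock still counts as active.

The date depends on knowing what active stock does to LC3-II. At 40 µM, temsirolimus lowers it in RCC4 cells at 9–16 hours. If your cells behave similarly, demanding a rise would condemn good aliquots, and a spoiled one could give the stronger band.

1. Compare freshly dissolved, trusted drug with vehicle at your dose and harvest time, each with and without chloroquine. This establishes the direction in your cells. Keep co-treatment short, because 40 µM of both drugs kills RCC4 cells by 18 hours.
2. Probe for LC3-II, phospho-S6 and total S6. Assess S6 without chloroquine, which can partly restore phosphorylation. If fresh drug leaves phospho-S6 intact, check the drug and dosing first.
3. Set limits for the drug-to-vehicle LC3-II ratio from three or more chloroquine-free runs, so that ordinary variation is not mistaken for decay.
4. Pass a stored aliquot if its ratio is within those limits and it removes phospho-S6 with total S6 unchanged, which confirms mTOR inhibition.
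5. Assign the longest storage time up to which all aliquots pass, and size orders accordingly.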